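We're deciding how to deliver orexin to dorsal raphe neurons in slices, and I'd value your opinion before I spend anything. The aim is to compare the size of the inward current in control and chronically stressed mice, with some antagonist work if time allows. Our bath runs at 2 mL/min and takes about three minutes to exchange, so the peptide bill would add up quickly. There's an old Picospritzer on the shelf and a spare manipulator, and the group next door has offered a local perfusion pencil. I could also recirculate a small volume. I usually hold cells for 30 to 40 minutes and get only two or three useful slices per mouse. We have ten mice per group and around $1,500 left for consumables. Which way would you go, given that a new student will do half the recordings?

I'd borrow the perfusion pencil. It gives you a known concentration and is much less sensitive to placement than a puffer, which matters when two people are comparing amplitudes between groups.

1. Use a tip of about 250 µm, positioned a fixed 300 to 500 µm upstream of the cell, flowing at 100 to 200 µL/min. Run ACSF through it between applications, matched to the bath for temperature and gassing. Check coverage with dye and artifacts with a vehicle switch.

2. Start with 300 nM orexin-A for one to two minutes, holding at -60 mV in TTX and synaptic blockers. Pilot 100 nM too, since a near-maximal dose could hide a sensitivity shift. Even 5 mL at 300 nM uses only about 5 µg, so 0.5 mg should cover the study. Freeze single-use aliquots in low-binding tubes.

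3. Base the comparison on one application to one cell per slice, because washout is slow and repeat responses can shrink. Keep subregion and cell depth consistent, record capacitance, and fill with biocytin for TPH2 staining.

4. Test antagonists in separate slices, with ten minutes of pretreatment in both bath and pencil. With so few slices, I'd use one dual antagonist, such as 1 µM suvorexant, once the main comparison is secure.

5. Have the student practice on spare mice, then split both groups equally between you, blinded. Analyze cells as nested within mice.

If the pencil proves awkward, recirculate 10 to 15 mL of gassed ACSF, watching for evaporation and peptide adsorption. The Picospritzer is better for asking whether a cell responds at all, since the delivered concentration is uncertain.

Get a peptide quote before dismissing ordinary bath application, though. Five minutes at 300 nM uses about 11 µg, or roughly 0.65 mg for 60 slices. If 1 mg fits your budget, that is the simplest fallback for the student.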